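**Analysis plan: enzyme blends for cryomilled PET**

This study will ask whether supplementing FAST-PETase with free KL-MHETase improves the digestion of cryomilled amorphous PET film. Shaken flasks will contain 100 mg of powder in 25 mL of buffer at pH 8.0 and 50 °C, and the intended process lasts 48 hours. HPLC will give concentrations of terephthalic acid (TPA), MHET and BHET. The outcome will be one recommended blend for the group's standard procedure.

The blend will be selected by total conversion at 48 hours, relative to FAST-PETase alone at 48 hours. Neither purity nor an earlier reading can substitute for this endpoint. Under these conditions, raising the KL-MHETase dose improves purity while depressing 24-hour conversion, and an intermediate dose takes the lead only during the last twelve hours. We therefore expect to recommend about one KL-MHETase per three FAST-PETase molecules. Results are mixed across laboratories, so the design also verifies that choice with our materials.

**Groups.** FAST-PETase loading will be identical throughout. KL-MHETase will be absent or supplied at molar ratios to FAST-PETase of 1:3 and 1:1. Each group will comprise three independently prepared flasks, and repeat injections will not count as replicates.

**Measurements.** Every flask will be sampled at 24 and 48 hours. Samples will be quenched promptly, clarified and read against a separate calibration curve for each product. Amounts will be expressed as moles per flask, corrected for dilution and sample removal.

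**Primary outcome.** With S as the summed moles of TPA, MHET and BHET, and m as the initial PET mass in grams, conversion will be 192.2 g/mol × S/m. Summing the products prevents the mere hydrolysis of dissolved MHET from being counted as further plastic breakdown.

**Secondary outcome.** Purity will be moles of TPA divided by S. It will be reported separately and will not determine the ranking.

**Comparisons.** At each time, we will report individual values, group means and each blend's difference from the unsupplemented control. No group will be dropped for poor conversion at 24 hours.

**Decision.** If the blends never trail the control, we will dose for MHET clearance within the tested range. If they still trail at harvest, we will next try a lower dose or addition after depolymerization. If they trail and then overtake, the blend with the highest 48-hour conversion will enter the standard procedure.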